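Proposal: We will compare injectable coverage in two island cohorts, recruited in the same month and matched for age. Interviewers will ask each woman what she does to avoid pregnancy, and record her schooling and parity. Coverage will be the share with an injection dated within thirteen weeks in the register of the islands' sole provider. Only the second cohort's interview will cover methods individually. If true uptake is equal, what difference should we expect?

Review: Most readers would fear seasonal swings in clinic attendance, but both cohorts are recruited in the same month.

I paused instead over the unequal interviews. People can leave out of an open answer things they acknowledge when asked directly, probably in part because these don't feel like current activities. Naming each contraceptive can thus uncover substantial modern use, sometimes doubling reported injectables and implants. Findings are mixed, so anyone estimating coverage from interviews should check this locally.

For that to inflate your second cohort, however, the outcome would have to depend on what women say. Yours comes from the register, where an injection appears whether or not its recipient mentions it. Expect no difference beyond sampling error. Calculate both shares from the dated entries, and compare them as proposed.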